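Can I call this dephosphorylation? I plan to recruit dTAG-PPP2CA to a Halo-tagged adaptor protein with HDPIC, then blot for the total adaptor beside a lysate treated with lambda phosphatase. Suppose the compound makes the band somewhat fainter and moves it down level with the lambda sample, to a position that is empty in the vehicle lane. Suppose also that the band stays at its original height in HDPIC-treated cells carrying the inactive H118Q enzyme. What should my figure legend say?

It should say that the adaptor is dephosphorylated.

Fading with this compound does deserve a second look. In U2OS cells expressing TFEB-Halo and dTAG-PPP2CA, both HDPIC and PhosTAC7 lower the amount of TFEB without making it run faster. If your only evidence were a weaker phospho-specific band, you could be mistaking loss of protein for loss of phosphate.

Your evidence, however, would be a new band at the position of the lambda-treated protein. Simply having less adaptor cannot create a faster species that depends on catalysis. The vehicle lane shows that the shift needs the compound, and the H118Q lane shows that it needs the active enzyme. Those are the two conditions for crediting the tagged phosphatase, and your design already covers both.

Report the fading as a separate observation, measuring all the adaptor bands and any smear against a loading control. Then go ahead with the usual reading, and write that HDPIC induces dephosphorylation of the adaptor through the activity of dTAG-PPP2CA.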